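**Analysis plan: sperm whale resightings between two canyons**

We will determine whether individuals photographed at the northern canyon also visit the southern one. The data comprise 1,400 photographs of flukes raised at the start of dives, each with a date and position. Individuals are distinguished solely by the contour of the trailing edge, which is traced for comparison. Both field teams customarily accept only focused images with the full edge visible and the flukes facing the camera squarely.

We will apply the customary screen unchanged. Relaxing an angle limit is warranted when identification draws on recessed marks, such as healed shark bites on the flank, because an oblique view may reveal their depth. Our comparison uses an edge tracing alone, which gains nothing from shading and is distorted by foreshortening. Each image will therefore receive one quality grade covering focus, contrast, angle, and edge visibility. Poor images will be excluded before tracing, and two examiners must agree before any whale is recorded at both canyons.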